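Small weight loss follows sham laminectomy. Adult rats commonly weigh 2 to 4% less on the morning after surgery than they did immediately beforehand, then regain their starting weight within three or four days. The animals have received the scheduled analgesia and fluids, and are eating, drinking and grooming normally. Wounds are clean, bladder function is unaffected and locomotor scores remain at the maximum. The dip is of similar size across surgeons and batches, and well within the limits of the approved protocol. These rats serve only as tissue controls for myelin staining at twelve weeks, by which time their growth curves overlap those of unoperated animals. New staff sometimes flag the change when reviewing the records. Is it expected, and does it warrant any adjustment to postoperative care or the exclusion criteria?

Yes, this is expected, and it warrants no change to postoperative care or the exclusion criteria. An overnight loss of 2 to 4% reflects briefly reduced food and water intake and emptier guts after anaesthesia and surgery, and opioid analgesia can contribute. Recovery within three or four days, with normal behaviour and overlapping growth curves, gives no reason to doubt these rats as myelin controls at twelve weeks.

To help new staff, add a line to the monitoring sheet describing the usual dip and its duration. Ask them to keep recording weights at the same time of day, and to flag loss that continues, is not regained on schedule, approaches the protocol limit, or comes with reduced eating, signs of pain, wound problems or changes in walking or bladder function.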